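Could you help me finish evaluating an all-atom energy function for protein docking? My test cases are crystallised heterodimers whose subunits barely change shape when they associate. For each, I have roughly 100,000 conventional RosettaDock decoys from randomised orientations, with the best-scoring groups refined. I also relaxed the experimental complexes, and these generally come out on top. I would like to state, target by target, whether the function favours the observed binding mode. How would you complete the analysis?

Your natives were placed inside their funnels, whereas every competitor had to land near one by chance. Refinement only captures poses within about 3–4 Å interface RMSD, so deeper false funnels can go unseen. Polishing clusters or comparing halves of the run cannot exclude them. The essential change is to search by replica exchange before refining.

1. Set up low-resolution, rigid-body replica-exchange Monte Carlo with unbiased moves in RosettaScripts.
2. From a pilot scan, pick three temperatures ranging from mostly bound to mostly unbound, with overlapping energy distributions and about 25% swap acceptance.
3. Stop drifting by harmonically penalising centre separations beyond R1 + R2 + 8 Å, where each R is that partner's largest centre-to-surface distance.
4. Launch four independent, randomly started simulations of five million steps, attempting swaps and saving poses every 1,000 steps. Cap the contact reward at −10 Rosetta units in two, since uncapped scoring overfavours large interfaces while capping erases local differences.
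5. Remove the hottest level and poses with low-resolution interchain scores above +10. Refine all the others, because coarse ranking is unreliable.
6. Superimpose the same monomers on the crystal complex and run 1,000 identical refinements as your reference.
7. Plot interface energy, meaning complex minus separated partners, against interface RMSD for both sets. Measure native recovery by counting decoys below both the reference's median energy and its 75th-percentile RMSD.
8. Verify repeated binding and unbinding, agreement between simulations, and densely populated funnels. Isolated low points suggest undersampling.

Pass a target only if the search converges and the native basin stays clearly lowest. Fail it if any search finds a clearly deeper non-native basin. Otherwise, call it inconclusive.

Passes are provisional, because coarse scoring can steer away from all-atom minima. The evidence comes from older energies with fixed backbones, and the false-pass rate is unknown. Identically refined ZDOCK poses offer a cheap cross-check.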